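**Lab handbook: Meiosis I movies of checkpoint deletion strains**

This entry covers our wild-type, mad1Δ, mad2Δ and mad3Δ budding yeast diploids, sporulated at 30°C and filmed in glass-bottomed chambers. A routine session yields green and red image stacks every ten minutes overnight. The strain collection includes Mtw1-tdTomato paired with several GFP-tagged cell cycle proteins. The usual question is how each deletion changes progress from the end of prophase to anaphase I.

1. Choose Rec8-GFP as the green reporter. Cdc14 release often precedes metaphase I kinetochore splitting in mad1Δ and mad2Δ, so it would date anaphase prematurely.
2. Match Rec8 loss to poleward separation in pilots of each genotype, then lock one threshold so that strains are judged alike.
3. Log prophase exit when scattered kinetochores gather. Starting at spindle formation may overlook a delay.
4. Log metaphase entry when they form two clusters, since this separates the stages being timed.
5. Log anaphase at the first steep, lasting drop in bulk Rec8. Waiting for total loss overshoots, because pericentromeric Rec8 survives until meiosis II.
6. Tabulate both intervals and their total. Without Mad1 or Mad2, cells reach metaphase slowly but leave it quickly, which the total conceals.
7. List any Cdc14 data separately and keep cells with reversed order, since discarding them removes affected mutants.
8. Compare with mad3Δ before crediting an effect to checkpoint loss. It shortens metaphase without reordering events, although it has its own defect in chromosome association with the spindle.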